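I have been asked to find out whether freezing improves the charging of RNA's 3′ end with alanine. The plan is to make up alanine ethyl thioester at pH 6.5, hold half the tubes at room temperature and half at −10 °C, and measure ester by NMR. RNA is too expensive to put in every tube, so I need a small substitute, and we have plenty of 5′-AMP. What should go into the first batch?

AMP would understate my room-temperature baseline. Its phosphate monoester strongly suppresses acylation of the 2′,3′-diol, most likely by raising the diol's pKa. Plain adenosine reacts about as well as phosphodiesters do, and its 5′-hydroxyl barely competes.

Labs have had differing results here, and ice could change the pattern, so I'll run adenosine, AMP and a short RNA duplex separately at both temperatures. If adenosine departs markedly from the duplex or gains appreciable 5′-ester, I'll study freezing on the duplex. Otherwise, the remaining tubes get adenosine.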